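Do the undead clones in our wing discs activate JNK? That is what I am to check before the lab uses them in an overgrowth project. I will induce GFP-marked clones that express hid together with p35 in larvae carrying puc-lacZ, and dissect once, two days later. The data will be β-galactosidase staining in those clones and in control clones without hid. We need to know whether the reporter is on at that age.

A single time point makes me stop and think, because timing matters in pulsed hid ablation. There, the reporter is barely induced directly after a short pulse, appears in dying and surviving cells after recovery, and is mostly confined to survivors after a long pulse with recovery. If I wanted to claim that dying cells leave JNK off, I would have to include a short pulse followed by recovery.

These clones also express p35, however. It blocks the effector caspases, so the cells persist while expressing Hid. Such undead clones are positive for puc-lacZ two days after induction, which is exactly the age we care about. I'm not being asked when the response starts, or what happens in cells that complete apoptosis.

One collection is enough, then. I'll stain the two genotypes together, find the clones by GFP, and compare their reporter signal at matched imaging settings. The result will be recorded as applying to undead clones at two days. I'm keeping the single dissection.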